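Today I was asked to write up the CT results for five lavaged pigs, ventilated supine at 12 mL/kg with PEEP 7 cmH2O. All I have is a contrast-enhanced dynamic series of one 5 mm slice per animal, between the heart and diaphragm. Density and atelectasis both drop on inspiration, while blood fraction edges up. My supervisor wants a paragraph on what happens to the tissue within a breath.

I need to consider which tissue enters the slice as the lung moves caudally. It comes from a few millimetres nearer the hila, where pig lung is denser by about 3 HU per millimetre. That works against the fall, so equating the slice with the original tissue would probably understate its change.

I'll write: "Density and atelectasis fell during inspiration in a fixed plane, and these falls are probably conservative. The small rise in blood fraction may be a motion artefact."

Something like 5–15 HU could be hidden, but I can't adjust my numbers from one slice. I'll also mention that the gradient isn't found consistently across labs and needs checking here.

Next time I'll request three simultaneous adjacent slices during ventilation, exclude large vessels and bronchi, and regress inspiratory density on cranial position for g. Deformably registered volume scans will give caudal displacement d. Then tissue change = observed change − g × d, as inspiration minus expiration. Since that estimate is unvalidated, I'll test it against tracked-tissue and fixed-plane changes in those volumes.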